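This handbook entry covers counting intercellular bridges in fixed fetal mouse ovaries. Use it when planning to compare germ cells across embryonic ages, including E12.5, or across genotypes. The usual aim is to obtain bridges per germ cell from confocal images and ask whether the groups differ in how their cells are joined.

1. **Stain RacGAP, TEX14 and VASA together.** In wild-type C57BL/6 ovaries, TEX14 covers about half of RacGAP rings at E12.5 and 90% at E14.5, so only the TEX14 count rises.
2. **Include wild-type controls at those ages.** Shares far from these values call for checking staining and staging, as weak RacGAP can mask the difference.
3. **Image at 0.5 µm z-steps and score three sections 10 µm apart.** Identical settings keep groups comparable.
4. **Tally germ cells and each ring marker separately.** Requiring double labeling halves the E12.5 count. Accept only rings between germ cells, and score partial TEX14 consistently.
5. **Pilot other ages or genotypes on a few ovaries.** Their shares may differ. High, similar shares permit comparing ring numbers with TEX14 alone.
6. **Use membrane staining or electron microscopy for Tex14-null or roughly E17.5 tissue.** Cells there can be joined without rings.
7. **Draw no connectivity conclusion from one count.** RacGAP-only rings may be either young bridges or midbodies. With E12.5 samples, or low or unequal shares, report both counts per germ cell and the TEX14 share.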